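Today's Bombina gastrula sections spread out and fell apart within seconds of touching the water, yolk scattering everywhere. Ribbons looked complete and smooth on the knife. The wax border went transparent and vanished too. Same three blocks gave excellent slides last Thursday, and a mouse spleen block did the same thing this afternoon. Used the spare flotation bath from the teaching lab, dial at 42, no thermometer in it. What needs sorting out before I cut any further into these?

The spare bath is almost certainly far hotter than its dial says. Wax that turns transparent and vanishes has melted, which puts the water at around 55 °C or above. Smooth ribbons, Thursday's good slides and the spleen failing too all indicate that your blocks are fine.

Stir the water and measure it with a trusted thermometer before cutting anything else. Empty the bath, wipe out the wax and yolk, and rinse it well, since leftover detergent or solvent can also scatter sections. Refill with distilled water and adjust to a measured 38 to 40 °C, a good range for yolky embryos. Watch it for 20 to 30 minutes, because a faulty thermostat may overshoot as it cycles.

Then float some blank wax, followed by a spleen section. The wax should relax gently and keep a visible border for at least a minute. Once that works, try a single gastrula section and collect it on a charged slide as soon as it flattens.

If the temperature won't hold, label the bath as faulty and use your usual one, or a dish of water mixed to 40 °C. You can also float sections on a few drops of water on the slide, flatten them on a 37 to 40 °C warmer, then drain and dry overnight. Any ribbons you haven't floated will keep in a cool, covered box meanwhile.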